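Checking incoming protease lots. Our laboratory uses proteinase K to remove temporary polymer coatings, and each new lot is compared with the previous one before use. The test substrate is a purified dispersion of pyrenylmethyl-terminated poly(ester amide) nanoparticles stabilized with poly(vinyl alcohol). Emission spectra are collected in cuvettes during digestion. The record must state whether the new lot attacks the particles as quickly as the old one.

A hasty check could reject a good lot because pyrene's band ratio fails to drop, or because it has already peaked and receded. This substrate starts at a water-like 0.61 or so and rises to roughly 0.67–0.69 on degradation.

1. Excite at 339 nm, scan 350–450 nm, and calculate R = I(387 nm)/I(376 nm) for intact particles, since every change is judged from this baseline.
2. Hydrolyse a portion in 2 mM NaOH for 24 hours at 37 °C. The expected values rest on few polymers, so this confirms your direction and range.
3. Mix 6.5 µg/mL particles with 167 µg/mL of each lot, alongside an enzyme-free control. Exclude an immediate shift on mixing, and read everything at 37 °C because temperature can affect R.
4. Scan every few minutes, then regularly until R settles, so that you catch the maximum. Expect a rise of 0.03–0.08.
5. Compare times to the peak, with earlier meaning faster. Do not report percent digested, because particles remain at the peak and one R value can occur twice.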